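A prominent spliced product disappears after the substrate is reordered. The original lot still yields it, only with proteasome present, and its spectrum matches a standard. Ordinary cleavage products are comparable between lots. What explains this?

Most likely, the original lot contains a synthesis impurity that already carries the apparent splice junction. A peptide missing one or more internal residues, or containing a duplicated one, needs only ordinary cleavage to release something that looks spliced. That explains the proteasome dependence, and the standard confirms the sequence without telling you how it arose. An impurity below 1% can give a prominent signal while leaving the ordinary products unchanged.

The quickest check is to run both undigested lots by LC-MS/MS at high loading. Work out the full-length precursor that would contain the junction, extract its likely charge states, and confirm the sequence from its fragments. Look for truncated versions too. It should be present in the old lot, scarce or absent in the new one, and consumed as the product appears. Filtering against a no-enzyme control misses this if you look only for the final product.

To confirm it, have the suspected precursor made and spike it into the new lot at roughly the level you found, which should restore the product. If you find no precursor, fractionate the old lot by HPLC on a shallow gradient and digest the main peak and side fractions separately. Deletion peptides can coelute with the parent, so persistence after purification does not prove splicing.

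Less likely, a contaminating fragment in the old lot supplies a partner for real trans-splicing. In that case, its fraction should yield the product only when mixed with clean substrate. Also confirm that both main peaks have the intended sequence and termini, since an acid versus amide mismatch could alter one product while sparing most cleavages. If they differ, reorder to the correct specification.

For now, leave this product out of your spliced counts and save the remaining old lot for these tests. Screen your other candidates for junction-containing precursors, and confirm the important ones with an independent synthesis, ideally from another supplier.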